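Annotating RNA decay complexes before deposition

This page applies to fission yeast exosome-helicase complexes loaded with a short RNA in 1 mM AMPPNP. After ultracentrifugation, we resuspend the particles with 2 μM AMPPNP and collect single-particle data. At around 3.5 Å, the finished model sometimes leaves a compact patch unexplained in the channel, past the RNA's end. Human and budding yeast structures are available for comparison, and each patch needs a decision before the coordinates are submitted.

The routine choice is to consult the final buffer and superpose a homolog. That favors a nearby flexible domain while overlooking the concentrated nucleotide that the empty channel met during loading.

1. Record each reagent's peak concentration, since dilution may not clear it. Estimate C ≈ C_buffer + f × C_assembly, where f is the carried-over share of the final volume. A 1% share would give 12 μM AMPPNP here.
2. Size the patch against a modeled nucleotide. Test protein or RNA first if it joins a chain or is domain-sized, because free AMPPNP explains neither.
3. Otherwise, start with AMPPNP, even if the helicase already holds one. Unused RNA sites can stack its base and bind its phosphates.
4. Compare other additives and ions, refining in one half-map and evaluating in the second to expose overfitting.
5. Omit or swap the analog, because support for this kind of retention remains tentative.
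6. Annotate a sound fit as consistent with AMPPNP, probably acquired during loading at 1 mM. Attach no mechanism, and leave uncertain patches empty.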